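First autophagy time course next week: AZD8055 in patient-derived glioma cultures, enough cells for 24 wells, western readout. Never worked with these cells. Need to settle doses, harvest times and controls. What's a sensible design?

I'd run vehicle, 100 nM and 500 nM AZD8055 for 2, 6 and 24 hours, each with and without bafilomycin A1. That takes 18 wells. The bafilomycin pairs matter most, because LC3-II alone can't distinguish increased autophagy from blocked degradation. If basal autophagy is high, an active mTOR inhibitor may even lower LC3-II by speeding its clearance, so don't choose conditions just for the strongest band.

Use the other six wells for a pilot a few days earlier: vehicle, 100 nM and 500 nM AZD8055 for 24 hours, plus 0, 50 and 100 nM bafilomycin for 2 hours. This checks toxicity, protein yield, which way LC3-II moves with the drug and whether its accumulation with bafilomycin plateaus. If the cells are dying, drop to 30 and 100 nM AZD8055.

- Seed about 150,000 cells per well in 12-well plates, aiming for 60 to 70% confluence at dosing. If they grow as spheres, laminin coating makes handling easier.
- Feed the evening before and spike drugs into that medium, since fresh nutrients and growth factors stimulate mTOR. Match DMSO throughout, at 0.1% or less.
- Add bafilomycin, usually 100 nM, for only the final 2 hours of each time point.
- Wash with cold PBS and lyse in 50 to 60 µl of 1 to 2% SDS buffer with protease and phosphatase inhibitors. Sonicate and load 10 to 15 µg.
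- Blot LC3B using a 15% gel and 0.2 µm PVDF. On a gradient gel, check p62, phospho-S6 or phospho-4E-BP1, and phospho-Akt Ser473, with their totals.

Normalise LC3-II to total protein, then subtract the value without bafilomycin from its partner. A larger difference than in the time-matched vehicle indicates increased flux. Expect the phosphoproteins to fall by 2 hours, while p62 may take 24 hours or barely move.

Keep each time point's six samples on one gel, with a pooled reference lysate to link blots. If protein yield is poor, drop the 2 hour point and pool wells. Treat this run as range finding, then repeat the best conditions on three separate passages.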